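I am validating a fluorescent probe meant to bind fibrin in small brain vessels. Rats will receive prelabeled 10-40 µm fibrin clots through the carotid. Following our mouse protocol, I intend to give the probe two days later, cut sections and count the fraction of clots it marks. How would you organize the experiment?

Test the probe within hours of embolization. Although clots last days in mice, yours could be undetectable in rat vessels and parenchyma by 24 hours, leaving nothing to bind.

Evidence for this speed is limited, so first collect pilot brains at 0, 1, 3, 6 and 24 hours. Include a low, known dose of differently colored polystyrene beads, which persist for days, and exclude brains with few or none. Divide each clot-to-bead ratio by the time-zero ratio to estimate how much target remains. Schedule probing and collection while clots are still plentiful.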